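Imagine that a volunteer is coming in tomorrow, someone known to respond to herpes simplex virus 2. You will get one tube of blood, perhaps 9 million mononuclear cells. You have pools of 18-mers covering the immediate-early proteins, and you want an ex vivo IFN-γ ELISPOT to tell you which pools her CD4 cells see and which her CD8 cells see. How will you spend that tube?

Most of you would run two depletions, and half her T cells would land in the bin. Yet CD8 cells stuck to M-450 Dynabeads make about as many spots as a CD4-depleted sample. Bead-selected CD4 cells lose signal, so direction matters. The CD8 match holds for known responses to this virus, and with other antigens or beads you'd compare the preparations first.

Dose matters too, because CD8 cells need plenty of these long peptides, and that much lowers CD4 counts. Tomorrow, then, do one anti-CD8 separation. Plate what sticks at 3.3 µg/ml per peptide for CD8, and everything else at 0.33 µg/ml for CD4.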